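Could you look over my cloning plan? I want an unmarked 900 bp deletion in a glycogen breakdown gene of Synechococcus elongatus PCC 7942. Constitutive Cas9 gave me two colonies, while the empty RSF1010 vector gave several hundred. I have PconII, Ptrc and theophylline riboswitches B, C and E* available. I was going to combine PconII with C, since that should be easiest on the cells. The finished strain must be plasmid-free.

Make Ptrc with riboswitch B your lead candidate. Your cells carry several chromosomes, and induction must supply enough Cas9 to clear every wild-type copy. In Synechocystis, PconII tends to fall short of that, while C gives little output and still leaks. A strong promoter behind a tight switch addresses both needs.

1. Join Ptrc, its 5′ UTR, the constant region, B and untagged Cas9, keeping the leader intact. Add your guide and donor arms of about 350 bp.
2. Build an E* version and a control without Cas9 expression. The evidence is narrow and comes from another host, so compare before committing.
3. Select without inducer. Suspend three fresh colonies separately to OD730 0.2, and plate fivefold dilutions with and without 0.25 mM theophylline.
4. Genotype green survivors after 10–14 days. Among designs that transform well, choose the highest yield: fraction surviving multiplied by fraction edited.

For curing, include PnrsB driving LVA-tagged MazF. It relies on Synechocystis nickel regulators, so test the response in your strain, which may need them supplied.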